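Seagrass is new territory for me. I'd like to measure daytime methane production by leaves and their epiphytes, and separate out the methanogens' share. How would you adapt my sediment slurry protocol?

I'd incubate intact leaves in oxic seawater, dropping the homogenising, nitrogen flush and reductant, and separate the methanogens mainly by removing epiphytes.

- Start with 1 to 2 g of fresh leaf, rinsed free of sediment, in 250 mL bottles with filtered site water and 50 mL of air. Let cut leaves vent in aerated seawater for an hour or two first, because their gas channels carry sediment methane.
- Compare intact leaves, gently scraped leaves, scrapings and water alone, with five replicates each in light and dark.
- Incubate at site temperature and about 200 to 300 µmol photons/m²/s with gentle mixing. Sample four times over six hours, track oxygen and report net rates per dry mass.
- Freeze scrapings for mcrA transcripts, since epiphytic algae and bacteria can also make methane.

If your protocol uses BES, don't assume the subtraction transfers. BES can stimulate methane production in lit, oxic lake water, possibly through photosynthetic bacteria. Whether it does so on seagrass is uncertain, so first test 0, 0.5 and 5 mM on intact and scraped leaves in both light and dark. Any stimulation invalidates the subtraction, and an unchanged rate doesn't rule out methanogens, since stimulation could offset inhibition. Methyl fluoride at about 1% of the headspace is a useful cross-check, although it also blocks methane oxidation and can miss methanogens using other substrates than acetate. Treat the share as an estimate, strongest where removal, inhibition and transcripts agree.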